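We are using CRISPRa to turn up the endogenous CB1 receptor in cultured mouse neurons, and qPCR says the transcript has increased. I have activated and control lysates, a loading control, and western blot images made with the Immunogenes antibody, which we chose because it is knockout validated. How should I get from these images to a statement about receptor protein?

Images like yours arise when a gel separates proteins and an antibody marks every form it recognizes. One gene can yield several bands. Deleting the gene removes them all, yet extra transcription may feed only one, so knockout validation cannot identify your best readout.

Your antibody gives a major band at about 33 kDa and a minor one at about 45 kDa. After Cnr1 activation, the minor band typically reaches two to five times its baseline, while the major band barely moves. Quantifying the major band, or the whole lane, can therefore conceal successful activation.

Designate the 45 kDa signal as primary now. Use diluted lysates to establish that each band is within its linear range, taking two exposures if necessary. For each band, calculate fold change as (band signal ÷ loading signal) ÷ (mean of that same ratio in controls). State both results, including the flat one.

Not every lab sees this behavior, so test it in your neurons with fresh samples and either an independent antibody or an assay of CB1 function.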